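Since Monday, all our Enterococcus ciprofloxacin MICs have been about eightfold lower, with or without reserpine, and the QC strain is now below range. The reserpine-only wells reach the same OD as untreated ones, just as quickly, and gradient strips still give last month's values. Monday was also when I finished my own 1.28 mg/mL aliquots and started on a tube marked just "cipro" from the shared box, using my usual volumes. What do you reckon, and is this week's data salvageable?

My bet is that the shared tube is 10 mg/mL. That's a common stock concentration and 7.8 times yours, so your usual volumes would give almost exactly the three-dilution drop you're seeing. The unchanged strips say the organisms haven't changed, and the growth controls and reserpine-free MICs clear the reserpine. A new dilution error is a distant second, so glance over your worksheet too.

Ask who made the tube, and keep what's left. For a same-day check, dilute it and a freshly weighed stock identically in 0.1 M HCl and compare absorbance near 277 nm in a UV-transparent cuvette. A 1:2,000 dilution should keep both readable, and I'd expect a ratio near eight if the fresh one is 1.28 mg/mL. Correct for potency and salt form when weighing.

Then run the QC strain and two or three isolates with both stocks side by side, using the same broth and inoculum. If your control is E. faecalis ATCC 29212, it should return to 0.25 to 2 µg/mL with the fresh stock. If both stocks read low, check your intermediate dilution, try another broth lot and confirm the inoculum is about 5 × 10^5 CFU/mL.

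The data are partly salvageable. Fold changes with reserpine should stand, provided both arms used the same stock and both endpoints were on scale. Anything with no growth in the lowest drug well gives only an upper limit and could hide a reserpine effect. Once you've measured the stock, you can recalculate the concentrations and use those MICs as provisional results, clearly marked as corrected.

With QC out of range, though, I'd repeat anything intended for publication or a susceptible or resistant call, starting with the off-scale pairs. Flag the shared tube today, since someone else may be making the same assumption.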